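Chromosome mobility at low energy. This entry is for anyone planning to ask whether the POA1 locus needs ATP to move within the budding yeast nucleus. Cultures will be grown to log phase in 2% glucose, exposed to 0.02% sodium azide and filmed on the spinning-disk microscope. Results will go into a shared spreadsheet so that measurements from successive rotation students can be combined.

1. Use the same delivery throughout the project. In glucose-grown budding yeast, azide added straight to the culture slows POA1 about twice as much as azide given after a sugar-free wash. Our standard is the wash.
2. Pellet the cells and resuspend them in 1 mL of sugar-free medium. Wash four more times, with two 2-minute spins at 6000 rpm followed by two 1-minute spins. Follow this exactly, because which part of the handling matters remains unsettled.
3. Dilute into 2% glucose medium at about pH 5.8, with and without 0.02% azide, at equal density. The washed control accounts for handling alone.
4. Wait 30 minutes, then image every 0.5 seconds for a minute, so that all entries share the same timing.
5. Calculate 1 − K(treated)/K(control), where K is the effective diffusion coefficient. Call this slowing under azide. It does not prove ATP-driven motion, since the treatment also lowers internal pH by about one unit.
6. Enter the full procedure beside each value, because dose alone does not identify the treatment. Combine only entries whose procedures match.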